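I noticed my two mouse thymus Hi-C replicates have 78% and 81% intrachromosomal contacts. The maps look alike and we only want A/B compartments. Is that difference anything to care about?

No, 78% and 81% are both healthy for mouse thymus, and a three point gap is ordinary variation between preps. It probably reflects slightly different amounts of random ligation, which should barely affect compartment calls.

Go ahead and balance each matrix at 100 kb, then compute the cis eigenvectors per chromosome, for example with cooltools eigs-cis. Orient the sign by GC content or gene density so that A is positive. If the replicate tracks correlate at around 0.9 or better, merge them for your final map, keeping the separate tracks for any comparison between conditions. Should one chromosome disagree, check for a flipped sign or for compartments landing in the second eigenvector.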